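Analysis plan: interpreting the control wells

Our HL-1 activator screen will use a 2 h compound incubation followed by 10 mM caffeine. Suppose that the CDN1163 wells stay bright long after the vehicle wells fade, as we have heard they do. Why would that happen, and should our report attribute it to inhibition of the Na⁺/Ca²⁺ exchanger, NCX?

In this assay, increasing CDN1163 heightens the peak and draws half-decay out from several seconds to nearly a minute. The cause remains unresolved. Extrusion through NCX may be slower, or SERCA may keep refilling stores that drain through caffeine-opened RyR2. A long tail alone demonstrates neither NCX inhibition nor a faulty peak, so we will describe it without assigning a mechanism. We will divide peak minus baseline by the vehicle value, tabulate half-decay at every dose, and decline to use CDN1163 as a 100% standard wherever it decays clearly more slowly than vehicle.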